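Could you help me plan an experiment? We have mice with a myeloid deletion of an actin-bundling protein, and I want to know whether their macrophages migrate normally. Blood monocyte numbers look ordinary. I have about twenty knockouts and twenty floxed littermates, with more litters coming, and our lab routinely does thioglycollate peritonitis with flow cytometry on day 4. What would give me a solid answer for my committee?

Most people would compare day-4 macrophage counts, but those can look normal despite a migration defect. At steady state, number equals influx divided by the per-cell loss rate, so slower entry and slower exit could cancel. That explanation is plausible but unproven, so test movement in your own line.

1. Pilot your lipopolysaccharide (LPS) batch. It must clearly lower wild-type counts within four hours.
2. Allow about 32s²/(ln Q)² mice per arm for 80% power, where s is the pilot standard deviation of natural-log counts and Q is the fold difference in retention you want to detect.
3. Inject 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomize each genotype to intraperitoneal LPS (1.25 µg in 250 µL) or PBS. This exit challenge is the essential addition.
4. Lavage four hours later and obtain absolute counts of live F4/80-positive macrophages, excluding eosinophils.
5. Calculate retention, R, as the LPS geometric mean over the PBS geometric mean. Fit log counts against genotype, treatment, and their interaction. The exponentiated interaction is Q, knockout R over control R, and values above 1 suggest impaired exit.
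6. Whatever the counts show, run transwells from about six mice per genotype that received no LPS. Put 100,000 macrophages in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 below. Count the underside at 18 hours. Compare basal and stimulated migration separately, since dividing by baseline can conceal poor motility.

Tell your committee that migration is altered if the confidence interval for Q excludes 1 and the transwells agree. Say it is normal under these conditions only if both assays' intervals lie within equivalence margins set beforehand. Anything else is inconclusive or assay-specific. If the assays conflict, check viability and LPS-induced cytokines, because death, adhesion, clotting, and LPS sensing also affect recovery.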